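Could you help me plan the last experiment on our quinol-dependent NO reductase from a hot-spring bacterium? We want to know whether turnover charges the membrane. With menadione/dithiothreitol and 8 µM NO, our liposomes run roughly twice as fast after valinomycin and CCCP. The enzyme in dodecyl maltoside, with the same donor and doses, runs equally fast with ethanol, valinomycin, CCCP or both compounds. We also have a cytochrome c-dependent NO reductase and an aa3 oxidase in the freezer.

Keep your valinomycin and CCCP protocol. That combination misleads when valinomycin directly slows the reductase, concealing the acceleration caused by removing the gradient. Your detergent measurements show no such effect at your working doses, so you have nothing to correct. Your NO is also below the range, above roughly 20 µM, where substrate inhibition tends to matter.

1. Prepare fresh liposomes in potassium-containing buffer, since valinomycin dissipates the voltage by carrying potassium. Keep the temperature, donor and enzyme amount constant.

2. Under anaerobic conditions, record a coupled trace with ethanol alone, starting at 8 µM NO and continuing until it is exhausted.

3. Record a separate uncoupled trace with your usual valinomycin and CCCP doses. Run enzyme-free blanks so you can subtract background NO loss.

4. Read both slopes at one NO concentration, such as 6 µM. Divide the uncoupled rate by the coupled rate to obtain the respiratory control ratio, and repeat with independent reconstitutions.

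5. Repeat with phenazine methosulfate/ascorbate, because donor chemistry can create a gradient of its own. Also run the non-electrogenic cytochrome c-dependent reductase under matched conditions. It should show no stimulation.

6. If you compare preparations, co-reconstitute the aa3 oxidase and divide the ratio for NO by the ratio for oxygen. This accounts for batch quality, although the two enzymes will mostly occupy different vesicles.

If the ratio stays near 2 and the controls behave, take it at face value as support for electrogenic turnover. The enzyme builds a gradient that holds it back, and the ionophores release that restraint. The result does not establish proton pumping or identify the route protons take.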